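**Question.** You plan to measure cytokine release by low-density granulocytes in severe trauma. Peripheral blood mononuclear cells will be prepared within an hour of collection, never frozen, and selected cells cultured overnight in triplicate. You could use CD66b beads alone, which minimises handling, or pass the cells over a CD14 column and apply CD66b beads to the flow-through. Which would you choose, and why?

**Model answer.** Granulocyte deterioration in storage is the usual concern, but these cells are processed promptly and stay unfrozen.

More important is that the shorter method trusts one marker to identify cells in a greatly altered physiological state. A marker is only known to be exclusive among the things it was tested against, and new conditions can bring new carriers. The dye QUMA-1, for example, picks out four-stranded RNA in human cells, yet in fixed malaria parasites much of its glow comes from DNA.

Here CD66b is the trusted label and the injured patient's blood is the unfamiliar setting. If another lineage binds the beads, granulocyte numbers will be overstated, and cytokines from that lineage will be assigned to them. Restaining for CD66b would merely repeat the original test.

In sepsis, this selection can collect CD66b-low CD14⁺CD15⁻ monocytic cells as well as CD66b-high granulocytic cells, with both scoring as CD66b-positive. That gives grounds to suspect a mixture in trauma, without proving one. I would choose the CD14 column first, and in a pilot also process part of each sample with CD66b beads alone. Plotting CD66b against CD14 on live singlets, with monocytes inside the scatter gate, should show whether depletion is needed. I would then confirm that every preparation going into culture is CD66b-high and CD14⁻.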